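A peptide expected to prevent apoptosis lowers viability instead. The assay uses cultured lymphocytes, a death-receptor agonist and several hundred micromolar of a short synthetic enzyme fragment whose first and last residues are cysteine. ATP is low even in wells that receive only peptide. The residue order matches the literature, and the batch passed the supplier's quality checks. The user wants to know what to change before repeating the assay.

**Likely cause.** The peptide may have free ends where the published material was capped. This difference can turn protection into severe damage, so a purer batch of the same compound is unlikely to help.

**Remedy.** The first two steps matter most.

1. Look up the termini on the certificate and in the source's methods section. Free ends appear as H- and -OH, and capped ends appear as Ac- and -NH2.
2. If yours are free, have the peptide and controls remade with acetylation and amidation. Treat high doses of the old stock as toxic until shown otherwise.
3. Test each form without agonist at roughly 10 to 600 μM, keeping your assay conditions. Retain doses giving at least about 90% of the untreated signal after blank subtraction.
4. Reduce the capped peptide with dithiothreitol for 30 minutes at 37°C, using at least one equivalent per disulfide, and match carryover in controls. Add it with the agonist, then assess ATP and dye exclusion.

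**Limits.** The toxicity is sparsely documented, and its mechanism is unknown. Peroxide formation is one possibility, which you can test by adding catalase.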